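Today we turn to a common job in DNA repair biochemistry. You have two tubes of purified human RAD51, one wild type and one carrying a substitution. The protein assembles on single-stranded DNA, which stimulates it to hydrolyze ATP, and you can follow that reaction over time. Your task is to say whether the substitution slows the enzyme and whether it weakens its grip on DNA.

Most of you would add plenty of DNA, expecting a plateau. With RAD51, however, the curve is a hill. Wild type reaches the top at around three nucleotides per protomer and then descends, for reasons that remain unsettled. A variant need not descend as steeply, so far down the slope, a difference approaching twofold can vanish.

So multiply your protein concentration by three, and start with that concentration of nucleotides. Then map the hill for both proteins. Keep protein constant, supply one millimolar ATP, and try ratios of zero, one, two, three, four, six, ten and thirty.

Now ask how high each summit is and where it sits. A lower summit in the same position, with no rescue by added DNA, speaks against weak binding. A summit moved to the right suggests trouble with binding or assembly, which you follow up by checking concentrations and measuring binding directly.

The evidence for this masking is limited and comes from long circular DNA. Whenever you change buffer or substrate, find the summit again.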